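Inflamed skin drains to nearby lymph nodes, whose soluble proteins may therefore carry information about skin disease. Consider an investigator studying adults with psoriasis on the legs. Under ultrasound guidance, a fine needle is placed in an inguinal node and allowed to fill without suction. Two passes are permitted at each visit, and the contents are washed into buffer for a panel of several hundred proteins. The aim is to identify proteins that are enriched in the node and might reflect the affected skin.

Investigators commonly assay the initial pass because repeat punctures draw more blood. Appearance, however, says little about how much tissue fluid was recovered. Washing out a few microliters dilutes them on the order of a hundred times, so a scant sample loses many proteins below the detection limit. The default specimen is therefore the first wash of the second pass, which tends to contain more protein and agree better between donors. The initial puncture may loosen the tissue, although this explanation is untested.

**Collection.** Sample the same node twice with fresh 23G needles. Wash each needle four times with 1 mL of ice-cold PBS, giving eight separate tubes. Centrifuge at 400 g for five minutes and hold each supernatant at −80°C. The cells may be merged, but merging supernatants weakens the signal. Redness is recorded and is never the sole ground for rejection.

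**Controls.** For all or some participants, fill the same type of needle with finger-prick blood, wash it out with 1 mL of PBS, and process it alongside the aspirates. Serum at 1:100 offers a second reference. Among the cells, few monocytes, MAIT cells, and Vδ2 T cells, together with enriched follicular helper T cells, indicate little admixed blood.

**Analysis.** Fix one definition of detection, and tally the proteins detected in each aspirate but not its matched control. Because the preference for the second pass has only slight support, from healthy cervical nodes, work on inguinal or diseased nodes should begin with a pilot. Compare the first wash of each pass on this tally, overall abundance, and between-donor correlation.

**Interpretation.** A protein missing from equally diluted blood is probably enriched in the aspirate, whether through secretion, lymph flow, or cell damage. Linking it to the affected skin requires a comparison node that drains another region.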